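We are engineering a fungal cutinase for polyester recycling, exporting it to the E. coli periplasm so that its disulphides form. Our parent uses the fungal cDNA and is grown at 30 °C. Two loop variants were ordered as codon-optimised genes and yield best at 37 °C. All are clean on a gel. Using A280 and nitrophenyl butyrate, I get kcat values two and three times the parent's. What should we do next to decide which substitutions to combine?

First remake both variants in the fungal cDNA, altering only the mutated codons. At present, each substitution is confounded with gene version and growth temperature. In an awkward folder, those can shift apparent kcat severalfold without any amino acid change. A280 includes impaired molecules, and even an inhibitor column may retain them.

Next, purify the parent from cultures at 30 °C and 37 °C, and choose the temperature giving more activity per milligram. Use it for everything, with identical host, induction and purification. Grow more culture if a variant yields poorly.

Make about three independent preparations of each. Titrate active sites if you can, report the active fraction, and calculate kcat = Vmax/[active sites]. Combine substitutions whose advantage exceeds the scatter between preparations and survives remaking parent and variant together at the other temperature.

The evidence for this effect comes from a single protease, so its size in cutinase is uncertain. Your two parent batches will give a first indication. Until the matched results arrive, label your constants as apparent.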